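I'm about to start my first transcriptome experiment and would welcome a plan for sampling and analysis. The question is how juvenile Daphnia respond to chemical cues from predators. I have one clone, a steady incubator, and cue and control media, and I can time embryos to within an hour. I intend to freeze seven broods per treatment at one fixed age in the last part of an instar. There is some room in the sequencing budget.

Spend that room on additional broods, because you may have to set some aside. Even with your timing, some can be in premolt while others are still approaching it. That divide can dominate expression and land unevenly on your treatments. Should cue broods run late, genes that climb before the molt will seem switched off, and declining genes will seem switched on. Replication alone won't cure this, so you must establish where each brood stands.

At the bench, freeze broods individually with about equal numbers of siblings, and sequence each one that gives good RNA as its own library. If money tightens, you could pick marker-matched extracts by RT-qPCR normalized to stable reference genes, although this remains untried. Consider a postmolt collection as well, as it may give a cleaner comparison.

When the counts arrive, begin with the markers, chitin synthase 1 (kkv) and neverland1 (nvd1). Both go from low in postmolt through intermediate to high in premolt. Display them on a principal component plot built from around 500 highly variable genes, and label sub-stages from what you see. The pattern isn't established across clones, and without a split you should retain everything.

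Now comes the decisive step. Tally cue and control broods per sub-stage, and restrict comparisons to sub-stages holding replicates of each. Publish the tally along with any exclusions.

To handle finer differences, reduce the two markers' variance-stabilized counts to their first principal component and name it phase. If you add the second collection, use the residuals after regressing this score on stage. Within each stage, fit the count models `~ phase + treatment` and `~ phase`, and compare them by likelihood ratio.

Trust the result only if cue and control scores share a range. See which fold changes move on adjustment, paying attention to cuticle and protease genes while retaining them. The cue may itself postpone molting, and adjustment strips out that route, so treat phase as a response if timing interests you.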